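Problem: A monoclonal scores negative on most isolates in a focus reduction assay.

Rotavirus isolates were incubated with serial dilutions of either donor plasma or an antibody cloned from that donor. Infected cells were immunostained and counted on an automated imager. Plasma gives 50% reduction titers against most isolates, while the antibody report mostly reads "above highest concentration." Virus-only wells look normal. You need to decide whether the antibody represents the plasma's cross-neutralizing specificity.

Plot percent focus reduction against concentration, and if several curves flatten near or below 50%, reanalyze all isolates at 20% absolute reduction. An antibody with the plasma's specificity may leave most foci standing even in excess. A 50% endpoint labels this as resistance, and adding antibody changes nothing. Retain that endpoint when curves approach full reduction.

To obtain the new endpoint, fit reduction = T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and an unconstrained maximum T. For T above 20, IC20 = m × [20/(T − 20)]^(1/h). Accept only in-range values from repeatable, dose-dependent curves.

Focus counts can be noisy, and this threshold has little validation, so titrate control antibodies on every isolate. An irrelevant one should never reach 20%, and weak neutralizers should not appear broad. Let control scatter alone determine whether to raise the threshold.

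Then compare IC20 with the plasma's 50% titers, assigning resistant isolates the same weakest rank. Coinciding positives and a strong inverse Spearman correlation support a common target, pending independent epitope mapping. Report maximum reductions too, because a match shows neither protection nor that this antibody alone produces the plasma titers.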